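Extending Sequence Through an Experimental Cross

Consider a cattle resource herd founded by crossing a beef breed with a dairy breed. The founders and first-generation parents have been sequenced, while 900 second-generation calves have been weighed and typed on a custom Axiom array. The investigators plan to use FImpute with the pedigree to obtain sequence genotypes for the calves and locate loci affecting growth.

A pedigree helps trace inheritance, but it does not make every filtered variant safe to submit. Probable duplications and assembly errors can produce several megabases with a surplus of sequence calls and almost no array coverage. One such segment may halt FImpute for its whole chromosome, and locating it by repeated trial is slow.

Input preparation should therefore begin with two counts for each 1-Mb interval, one of sequence variants and one of working array markers. Intervals poor in markers, especially those also rich in variants, are flagged against the chromosome medians, because no universal limit is known.

Flagged segments remain unless a chromosome fails. In that event, the most extreme is deleted from the reference, target and map files, the markers are renumbered, and the segment is reported as untested.

Retained intervals are assessed by five-fold cross-validation, with sequenced animals withheld and masked to the array. Associations are suspect wherever the local correlation with true genotypes falls below about 0.7. Eagle followed by Minimac3 may complete a stubborn chromosome, but still needs filtering, starting at R² above 0.4 and calibrated against that validation.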